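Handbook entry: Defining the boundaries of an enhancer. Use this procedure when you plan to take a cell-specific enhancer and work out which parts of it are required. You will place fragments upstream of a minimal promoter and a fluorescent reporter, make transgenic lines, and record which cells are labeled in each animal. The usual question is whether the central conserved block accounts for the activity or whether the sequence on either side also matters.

Replace the flanks at constant length, as well as deleting them, before calling them dispensable.

1. Choose the shortest fragment that keeps specificity as your reference. It may extend past the conserved block.
2. Build the bare core and three full-length variants, with the upstream flank, downstream flank or both replaced. Exact lengths preserve promoter spacing.
3. Use identical vectors and at least three lines each, picked by transformation marker alone, so that expression cannot bias your choice.
4. Score target and other cells separately, since a labeled target can conceal lost specificity. The C. elegans twk-16 core dimly labels its target among many other neurons, although substituting either flank abolishes expression.
5. Compare with the reference, counting only differences beyond line-to-line variation, since lines of one construct also differ.

Is this sure to work? No. It can expose dependence that deletion misses, but it won't explain it or establish what the endogenous locus needs. The disagreement is known for one enhancer with one promoter. Whenever your two tests differ, keep the flanks and map within the intact element.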